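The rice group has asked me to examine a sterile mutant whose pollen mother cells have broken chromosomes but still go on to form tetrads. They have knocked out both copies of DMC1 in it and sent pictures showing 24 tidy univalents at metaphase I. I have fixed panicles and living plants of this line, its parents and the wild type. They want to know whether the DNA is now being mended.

Those univalents could contain broken chromatids, probably held in place by cohesion until sisters separate. I need roughly 50 cells per genotype at anaphase II to early telophase II, from several plants, with fragments counted in each. I will compare both fragmentation and seed set with the parent lacking only DMC1. If they are similar, and breaks demonstrably form, I can call it rescue. If fragments appear late, repair is still defective. I cannot assume how much meiosis I conceals in rice, so I will score both divisions and see.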